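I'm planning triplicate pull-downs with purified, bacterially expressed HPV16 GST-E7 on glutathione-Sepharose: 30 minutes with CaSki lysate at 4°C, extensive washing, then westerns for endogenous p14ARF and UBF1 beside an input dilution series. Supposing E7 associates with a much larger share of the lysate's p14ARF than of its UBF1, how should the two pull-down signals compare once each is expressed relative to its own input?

A pull-down band reflects how much protein stayed on the beads, but also how well that protein transfers and how good its antibody is. Raw p14ARF and UBF1 bands therefore can't be compared. Reading each against its own input series cancels those factors, along with the difference in abundance, and gives the fraction recovered.

I do wonder about the E7 that CaSki cells already make, since it could occupy some of either partner. But a typical pull-down uses micrograms of bait, far more than the endogenous E7 in the lysate, so that competition is unlikely to overturn a large difference. Washing will lose some of both proteins, so I'd treat the recoveries as lower limits on what initially bound.

So p14ARF should give a much higher input-normalised signal than UBF1 across the triplicates. Purely as an illustration, its band might match the 10% input lane while UBF1 matches the 1% lane or less. That would hold even if the UBF1 band looked darker on the blot.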